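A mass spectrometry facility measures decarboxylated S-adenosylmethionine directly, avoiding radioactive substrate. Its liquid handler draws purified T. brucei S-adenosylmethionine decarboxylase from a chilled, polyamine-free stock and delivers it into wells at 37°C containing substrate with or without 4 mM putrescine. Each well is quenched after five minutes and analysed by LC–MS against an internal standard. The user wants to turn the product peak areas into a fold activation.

A quick ratio of these areas would probably understate activation, because each area sums product made while the enzyme was still responding. That response appears slow even with millimolar putrescine, whichever detector is used.

Suppose the completed fraction of activation is 1 − exp(−kt) after contact time t. Averaging over a reaction of length T, begun after a wait w, gives the fraction of the full increase observed:

F = 1 − exp(−kw)[1 − exp(−kT)]/(kT).

For a purely illustrative half-time of 20 minutes, a five-minute reaction with no wait gives F near 0.08. With w = 120 minutes, F is near 0.99. The wait is therefore the setting to change.

Program the handler to hold enzyme with and without putrescine in sealed wells for two hours at 37°C. Add warm substrate last, keeping putrescine at 4 mM in treated wells, quench within the linear range, and divide the blank-corrected, normalised areas.

The true k is not established. Vary w up to three hours to verify the plateau and the reported stability of basal activity.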